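Disabling something often just weakens it, and what survives can be large enough to mislead.

In engineered bacteria, a T7 promoter goes on expressing its gene however much repressor is added. The escape grows with the supply of polymerase, so anyone who equates full repression with background predicts too little output.

In human cells, TRC40 carries membrane proteins in an oily groove. Adding negative charges expels ordinary cargo, yet certain proteins stay, possibly through electrical attraction. Anyone who thinks the groove is dead may wrongly decide that they bind elsewhere.

The mechanisms differ, but both controls are assumed to be empty.

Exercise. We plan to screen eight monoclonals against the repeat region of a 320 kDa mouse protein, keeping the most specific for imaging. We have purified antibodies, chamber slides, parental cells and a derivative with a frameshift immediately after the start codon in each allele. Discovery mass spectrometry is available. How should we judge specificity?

Solution. Demanding no staining in the derivative treats it like the silenced promoter or the ruined groove. If it makes some protein, the most sensitive antibodies will reveal it and be rejected as cross-reactive, while feebler ones pass.

Such a frameshift can leave up to roughly 10% of normal protein, an estimate drawn from one gene. Translation probably starts at a later in-frame ATG, even beyond many out-of-frame ones, and discovery mass spectrometry may find no peptides. Make an independent gene deletion, check its locus, and verify that the transcript is absent. Test each antibody on all three lines together. Reject none for faintly staining the frameshift cells, since that may be real protein, and keep those with the best contrast between parental and deletion cells.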